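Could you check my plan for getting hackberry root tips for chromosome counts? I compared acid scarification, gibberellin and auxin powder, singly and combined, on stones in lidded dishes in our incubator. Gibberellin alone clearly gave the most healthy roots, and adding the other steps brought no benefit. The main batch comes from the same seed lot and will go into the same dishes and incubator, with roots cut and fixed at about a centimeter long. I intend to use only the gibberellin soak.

Go ahead with gibberellin alone. A dish ranking becomes doubtful when it is used to choose a treatment for stony seed sown in watered, draining soil. There the hormone alone can fail, possibly because it washes away before enough gets through the stone, and a combination that looked poor in dishes can come out ahead. In that case you would keep scarification and auxin under consideration until you had compared them in pots.

Your roots will be harvested in the very dishes and incubator you screened in. The screen has therefore already tested your working conditions, and a pot comparison would answer a question you do not have.

Keep the concentration, soak time, paper wetness and temperature as they were. Divide the number of roots you need by the fraction of gibberellin-treated stones that gave a usable root, and add some spare for spoiled slides. Check the dishes daily, remove any moldy stones, and collect each tip as it reaches length. You can leave out the acid and the powder.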